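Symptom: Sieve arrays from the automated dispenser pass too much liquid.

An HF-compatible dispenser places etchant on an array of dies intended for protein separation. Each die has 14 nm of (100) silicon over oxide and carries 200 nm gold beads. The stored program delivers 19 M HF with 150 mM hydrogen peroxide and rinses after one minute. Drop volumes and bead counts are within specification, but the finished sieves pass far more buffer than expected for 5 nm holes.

The usual response is to confirm that the bath is HF-rich and then shorten the exposure. That relies on a bulk silicon rule, under which HF making up over 70% of the combined moles of HF and peroxide gives straight holes. Ultrathin silicon can satisfy this rule and still develop slits. At 150 mM peroxide, beads can migrate along the film, probably because oxide halts their downward progress while oxidant is still abundant. The cuts stay below 10 nm in width but may extend for micrometers, and a shorter exposure leaves their cause in place.

**Confirm the fault.** Scan several micrometers at a time by SEM, then magnify any lines. If there are no slits, check for torn membranes and leaking seals.

**Correct the peroxide.** This is the essential repair. Load a fresh 160:320:1 mixture, by volume, of water, 49% HF and 30% H2O2. The peroxide falls to about 20 mM, and the HF stays near 19 M.

**Keep the beads.** Their diameter is well above 1.1 times the film thickness, so in this mixture they should release and leave 4–5 nm holes. Record their number by dark-field microscopy beforehand.

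**Run one die.** Mask exposed backside oxide, dispense 10–20 µL, and rinse after about 60 seconds. Full HF precautions also apply to loading and purging the lines, because minor skin contact can be fatal.

**Verify the repair.** Repeat the SEM survey, halving the peroxide at unchanged HF if slits survive. Use differential interference contrast to count circular oxide undercuts, typically 200–300 nm wide. An occasional surface track is acceptable when the undercut is circular. Confirm hole sizes by TEM.

**Requalify after changes.** These settings rest on narrow, qualitative evidence. Test another die whenever the doping, catalyst or acid strength changes, and avoid films as thin as 5 nm, which can break apart.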